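An A260/A280 ratio near 1, instead of 0.6, warns that a purified protein may contain nucleotide. A shortened DNA-unwinding enzyme with this signature can run without added ATP, probably on fuel it brought along, until further dialysis restores the requirement. Any input can seem dispensable when the sample has its own supply.

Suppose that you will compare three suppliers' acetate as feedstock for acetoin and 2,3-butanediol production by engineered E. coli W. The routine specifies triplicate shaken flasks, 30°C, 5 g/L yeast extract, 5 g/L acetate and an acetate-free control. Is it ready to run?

Here too, the base mixture duplicates the ingredient being tested, which lifts the control and hides the response. Extract stands in for acetate as retained nucleotide apparently does for ATP. All three feedstocks could look equivalent while contributing almost no product. The control would reveal that failure without curing it, so revise the routine:

1. Replace the broth with buffered mineral medium containing trace metals and vitamins.
2. Add 0.88 g/L aspartate once, at the start, because merely removing extract can stall growth.
3. Prefer a host lacking ldhA and adhE, even for aerobic work, and inoculate washed cells at OD600 0.5.
4. For each supplier, sum both products, subtract the acetate-free value and divide by acetate consumed.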